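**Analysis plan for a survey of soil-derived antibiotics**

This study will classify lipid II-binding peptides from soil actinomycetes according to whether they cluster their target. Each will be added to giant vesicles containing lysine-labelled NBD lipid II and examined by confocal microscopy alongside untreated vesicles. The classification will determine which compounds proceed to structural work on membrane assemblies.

Clear peptide-dependent patches will be accepted as clustering. Uniform vesicles will be recorded as unresolved, because this probe gives a false negative with plectasin. That experience is not a general rule for stem binders, but leaving the stem free is no guarantee either, so every negative will be followed up.

Each unresolved peptide will be retested with the original probe and a custom one bearing NBD at the distant end of the isoprenyl tail. Both will be used at 0.4 mol% under matched conditions, with untreated vesicles and teixobactin as a positive control. Dye-free testing will use atomic force microscopy on membranes with 1% lipid II and without it.

- If only the tail probe gives clusters and dye-free testing confirms assembly, we will switch probes and record a false negative without assigning a cause.
- If the two give similar clusters, we will continue with the lysine probe.
- If neither gives clusters, both could have failed, so we will complete dye-free testing before dropping the compound.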